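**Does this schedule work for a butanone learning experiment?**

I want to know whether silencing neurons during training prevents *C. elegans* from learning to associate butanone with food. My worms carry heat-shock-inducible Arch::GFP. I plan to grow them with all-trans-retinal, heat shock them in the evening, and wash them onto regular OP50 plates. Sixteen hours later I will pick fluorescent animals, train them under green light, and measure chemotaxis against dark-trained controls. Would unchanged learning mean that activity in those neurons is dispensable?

**Best answer:** No. Withdrawing retinal within three hours of heat shock abolishes Arch's light-induced paralysis, although the worms still fluoresce. With continued feeding, about 90% respond. My own view is that free retinal runs out before the new protein can use it. Your sixteen hours falls within the useful 12–24-hour window, but retinal-free plates should wait until hour 24. Before trusting unchanged learning in your line, compare any withdrawal schedule with continuously fed siblings. For this experiment, seed both recovery and training plates with bacteria containing 500 µM retinal.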